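An Alzheimer's researcher would naturally assume that a 56 kDa band, detected by an amyloid antibody and absent from normal mice, is amyloid. However, mice expressing only human tau can show a band at practically the same position, possibly through cross-reaction. Mice with both transgenes may thus have their amyloid overestimated.

A DNA repair biochemist similarly trusts the fragments released when repair restores a restriction site. Yet unrepaired DNA yields those fragments too, if the restriction enzyme and a repair nuclease nick opposite strands close together. In each case, another component of the experiment can reproduce the sign of success.

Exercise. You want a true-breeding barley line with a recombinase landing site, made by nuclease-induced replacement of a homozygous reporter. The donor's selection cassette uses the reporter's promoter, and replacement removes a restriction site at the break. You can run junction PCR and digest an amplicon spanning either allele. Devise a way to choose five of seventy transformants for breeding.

Solution. Begin by asking what else could generate the expected bands, since every alternative will be tallied as success. The donor is the extra component here. It can recombine to place its promoter beside the new sequence and integrate at random. Half digestion, meanwhile, can come from mutation or nongermline tissue. Choosing apparent heterozygotes could therefore leave you without a targeted landing site. A separate control lane cannot identify the impostors, because their junctions are real, so inheritance must do it.

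Choose fully resistant plants with any junction first, including oversized ones, which may be true events with an end-joined side. This preference is empirical and rests on little evidence: destruction of both sites probably marks the strong, early cutting that produces heritable replacement. Make up the five with half-cut plants. Genotype twelve selfed offspring of each, keep those with the junction but no original allele, and confirm both ends by DNA blotting and long-range PCR.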